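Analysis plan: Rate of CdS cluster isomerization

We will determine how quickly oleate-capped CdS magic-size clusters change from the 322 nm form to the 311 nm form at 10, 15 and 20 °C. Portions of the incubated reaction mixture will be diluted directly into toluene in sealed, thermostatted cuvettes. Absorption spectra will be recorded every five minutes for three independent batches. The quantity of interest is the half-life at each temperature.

The usual approach is to work with oleate clusters, whose weakness is that purification can turn some into ordinary quantum dots. That matters when clusters are washed and dried for structural analysis, and it is the reason to synthesize such powders with phenylacetate. Our samples go straight from the reaction mixture into the cuvette, with no purification to cause that damage. We will therefore keep oleate.

We will subtract a matched blank and fit each spectrum as a sum of the two isomer bands. The 322 nm contribution will be plotted against time. Where a single exponential describes its decay, we will report the half-life as ln(2)/k, where k is the fitted rate constant, together with the spread among batches.

Temperature alone switches these isomers, even in the solid state. Stock holding times and temperatures will accordingly be fixed, the solvent equilibrated beforehand, and the cuvette temperature logged.

Because reports of cluster stability vary between laboratories, the analyst should inspect each run's first and last spectra for new absorption at longer wavelengths.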